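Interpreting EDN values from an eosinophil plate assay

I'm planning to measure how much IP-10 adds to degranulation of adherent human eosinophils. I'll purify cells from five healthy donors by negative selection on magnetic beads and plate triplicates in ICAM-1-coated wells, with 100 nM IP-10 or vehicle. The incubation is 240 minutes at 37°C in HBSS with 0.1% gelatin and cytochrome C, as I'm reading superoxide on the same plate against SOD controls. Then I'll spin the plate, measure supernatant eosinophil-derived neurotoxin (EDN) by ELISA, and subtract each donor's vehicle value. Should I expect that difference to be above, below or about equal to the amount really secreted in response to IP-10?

I'll start with what the subtraction removes. Bead selection, plating, ICAM-1 contact and spinning can all release some EDN, but both arms get the same treatment. What matters is anything that loses a proportion of the EDN or adds some only when IP-10 is present.

My first worry is adsorption. EDN is basic, so it could stick to plastic or cells, and a proportional loss would shrink the difference even after subtraction. But EDN is much less cationic and sticky than major basic protein or eosinophil cationic protein, and it is readily recovered in supernatants. The gelatin supplies 1 mg/ml of blocking protein, roughly a thousandfold or more above the likely EDN concentration, and cytochrome C, itself basic, competes for negative surfaces. I'd expect only a small loss.

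Next I wonder whether the superoxide chemistry interferes. Cytochrome C has weak peroxidase activity and absorbs visible light, but sample dilution and the washes of a sandwich ELISA remove it before development. It also consumes extracellular superoxide, which should, if anything, limit oxidative damage to EDN, a robust disulfide-bonded protein. SOD changes that chemistry, so I'd take EDN from matched wells without it.

Then there is leakage. Four hours in HBSS could kill some cells, and if IP-10 increased lysis, I'd be counting that as secretion. Since cells hold a large EDN store, a few percent of extra death could matter against a weak response. However, fresh eosinophils generally tolerate this incubation, the cells are fed by the glucose in standard HBSS, and a chemokine is a mild stimulus. I see no particular reason for selective lysis, and shared background death subtracts out.

I'd therefore expect the donor-paired difference to be about equal to the EDN really secreted in response to IP-10, understood as the extra release from ICAM-1-adherent cells over those four hours.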